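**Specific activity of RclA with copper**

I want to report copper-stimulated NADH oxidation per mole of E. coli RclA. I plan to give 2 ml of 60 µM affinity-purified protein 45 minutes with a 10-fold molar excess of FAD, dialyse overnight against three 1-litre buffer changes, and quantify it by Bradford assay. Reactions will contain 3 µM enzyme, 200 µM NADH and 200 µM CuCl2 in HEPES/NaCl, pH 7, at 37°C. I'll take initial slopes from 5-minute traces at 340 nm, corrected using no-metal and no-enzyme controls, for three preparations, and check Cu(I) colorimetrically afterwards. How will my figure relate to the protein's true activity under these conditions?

Leftover free FAD could distort the rate, but three roughly 500-fold dialysis steps leave a negligible amount, while the preloading should fill the competent flavin sites. Your controls remove both copper-independent oxidase activity and direct oxidation of NADH by copper, and initial slopes limit the effect of substrate depletion. Any reoxidation of Cu(I) by air affects the copper yield, but the NADH consumed still counts towards what you are reporting. The main remaining uncertainty is ordinary Bradford calibration, roughly tens of percent in either direction.

Your figure should therefore be a fair estimate of the true copper-stimulated activity under these conditions. Report it as moles of NADH per minute per mole of RclA subunit, naming the protein standard.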